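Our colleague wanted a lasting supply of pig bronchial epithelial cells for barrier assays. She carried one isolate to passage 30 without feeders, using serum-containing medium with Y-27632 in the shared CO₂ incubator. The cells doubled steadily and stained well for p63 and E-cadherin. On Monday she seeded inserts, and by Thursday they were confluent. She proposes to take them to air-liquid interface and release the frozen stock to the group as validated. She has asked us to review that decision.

The stock should not be released yet, because it was expanded at ambient oxygen. By this passage, such cells almost always round up and detach within about two weeks of air exposure. Her growth records, stains and confluent inserts would look the same for a good stock. Lowering oxygen or supplying Y-27632 during differentiation will not prevent the loss.

She should start a new isolate in the same medium, with 10 µM Y-27632, and keep it at 2% O₂ and 5% CO₂ throughout expansion. She should then seed 200,000 cells/cm², wait two to four days for confluence, and differentiate at ambient oxygen, feeding from below with the inhibitor still present.

Validation means following pilot inserts for at least three weeks at the working passage, with and without inhibitor. She should look for lasting attachment and resistance, and stain for both cilia and mucins, expecting less than in young cultures. The evidence for 2% comes from one laboratory, so she should check each donor and bank cells along the way.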